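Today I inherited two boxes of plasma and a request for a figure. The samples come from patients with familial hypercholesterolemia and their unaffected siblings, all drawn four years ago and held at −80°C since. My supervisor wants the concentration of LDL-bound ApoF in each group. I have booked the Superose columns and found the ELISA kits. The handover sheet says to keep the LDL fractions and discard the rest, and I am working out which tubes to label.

I need those later tubes. Four years in the freezer will have released most of LDL's ApoF, which then runs near 96 kDa, so following the sheet could leave both groups near zero. I will calibrate the columns and assay from before LDL until past albumin. Then I will add the LDL and 96 kDa amounts and divide by the plasma volume loaded. The 470 kDa HDL-associated peak seems stable and stays out. This reconstruction rests on little evidence, so I will check that fresh plasma lacks the extra peak.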